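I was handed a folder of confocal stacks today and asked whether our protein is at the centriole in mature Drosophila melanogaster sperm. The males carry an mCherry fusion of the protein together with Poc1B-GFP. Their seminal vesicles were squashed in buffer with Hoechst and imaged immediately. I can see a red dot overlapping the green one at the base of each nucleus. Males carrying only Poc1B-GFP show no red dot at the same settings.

Normally I would score overlap with the centriole marker, which can mislead in immunostained mature fly sperm because most goat and donkey IgG secondaries bind that region by themselves. That would call for VHH or IgY detection and a secondary-only slide of mature sperm. These samples, however, went straight from buffer to microscope, and both dots come from fluorescent proteins. There is no antibody to stick. The GFP-only males already cover bleed-through and autofluorescence. I will measure the overlap as usual and report that the fusion localizes to the centriole.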